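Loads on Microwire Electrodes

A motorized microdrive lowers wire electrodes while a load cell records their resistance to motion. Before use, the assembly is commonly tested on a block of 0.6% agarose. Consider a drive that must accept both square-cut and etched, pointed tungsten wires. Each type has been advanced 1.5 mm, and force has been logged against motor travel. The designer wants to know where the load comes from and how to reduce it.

It is customary to read force that grows with depth as shaft friction, but fracture at the tip can produce the same rise. A sharp, thin tip tends to cut a straight crack at nearly constant force. A blunt one can form branching cones and compress the gel ahead, steepening the slope tens of times or more.

First run both wires to full depth, and choose a load cell with generous margin. For each trace, divide the slope after puncture by the slope before it. Ratios above about 0.3 suggest cones, although friction also raises them. Next, film insertions with DiI at 2 mg/mL in ethanol, which stains cracks within seconds. Finally, record withdrawal force or compare bare and lubricated wires, imaging both. Lubrication can lower peak force severalfold.

Cones call for a sharper tip, whereas a straight crack with substantial withdrawal force points to friction or adhesion. The ratio guideline comes from polyimide shanks, evidence for tungsten is preliminary, and laboratories disagree, so verify the pattern with your own wires.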